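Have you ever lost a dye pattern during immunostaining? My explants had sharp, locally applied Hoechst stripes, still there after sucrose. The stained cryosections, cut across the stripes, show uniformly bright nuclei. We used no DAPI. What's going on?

Most likely the Hoechst spread when the sections were wetted. It binds DNA noncovalently and isn't anchored by fixation, so stripes can survive sucrose and sectioning yet vanish in plain buffer or mountant, probably as leftover dye reaches the now permeable cells. Also check your mountant, since some already contain a nuclear stain, and shorten the exposure, since saturation can hide stripes.

Cut a fresh section and image it immediately, dry and unmounted. If the stripes are there, photograph every section that way, then stain and align the images using tissue outlines. For slides already stained, use an adjacent dry section. If the stripes are already gone, rule out condensation by warming slides in a closed box with desiccant, then try snap-freezing straight after labeling.

For stripes that survive staining, switch to a covalently retained label such as CellTracker Green CMFDA, applied to the live explant.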